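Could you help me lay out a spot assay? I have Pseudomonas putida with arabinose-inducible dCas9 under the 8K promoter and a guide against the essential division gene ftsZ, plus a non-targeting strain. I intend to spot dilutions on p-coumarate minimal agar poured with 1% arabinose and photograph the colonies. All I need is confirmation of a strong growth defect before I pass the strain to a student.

Pouring the arabinose into the agar suits this job. Holding inducer back pays off when pcaIJ is repressed in liquid p-coumarate cultures, where induction in early exponential phase yields more β-ketoadipate and a lower minimum growth rate. You are asking whether an essential-gene guide visibly impairs growth on a plate, and a clear defect against controls answers that directly.

Prepare plates with and without 1% (w/v) arabinose. Grow both strains without inducer, adjust them to the same OD600, and make tenfold serial dilutions. Spot equal volumes on both kinds of plate, using a few independent cultures. Photograph everything together once the controls have formed distinct colonies.

Look for much poorer growth of the ftsZ strain on arabinose than of either its uninduced counterpart or the induced non-targeting strain. Normal growth would not rule out the guide, and would call for a follow-up in liquid.

Stay with 8K, since 1K is too leaky for essential targets, and have the arabinose present from the moment you spot.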